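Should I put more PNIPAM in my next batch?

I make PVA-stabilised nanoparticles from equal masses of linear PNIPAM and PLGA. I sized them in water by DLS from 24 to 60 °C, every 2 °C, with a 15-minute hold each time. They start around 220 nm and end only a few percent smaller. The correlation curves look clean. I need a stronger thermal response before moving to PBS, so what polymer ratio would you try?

Heat this batch quickly before reformulating. Linear PNIPAM particles end up smaller the faster they cross their transition, and holding them in water won't undo that history. Your gradual climb may have concealed most of the response.

Size them at 25 °C, jump directly to 60 °C at 10 °C/min or faster, wait about 30 seconds and size again. Report the percentage decrease with the actual heating rate. Keep stepped runs for finding the transition temperature. In PBS, aggregation can continue for hours, so measure promptly and give the medium and elapsed time.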